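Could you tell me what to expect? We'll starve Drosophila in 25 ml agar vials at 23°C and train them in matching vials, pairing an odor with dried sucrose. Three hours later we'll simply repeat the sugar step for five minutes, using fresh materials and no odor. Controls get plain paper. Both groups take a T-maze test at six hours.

You're borrowing the training setup for re-exposure, which makes me pause, because a reward met again doesn't have the same effect everywhere. For reasons nobody knows, sucrose leaves this memory intact when offered in maze tubes or alongside a novel odor.

Your training setup, though, is already a housing-type vial, and you're adding no odor. Those are the conditions that work. They work even for flies trained in vials, so there is no need to change surroundings between sessions.

Go ahead as planned, returning the flies to sugar-free agar until testing. Expect the controls to remember and the re-exposed flies to approach the rewarded odor less.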